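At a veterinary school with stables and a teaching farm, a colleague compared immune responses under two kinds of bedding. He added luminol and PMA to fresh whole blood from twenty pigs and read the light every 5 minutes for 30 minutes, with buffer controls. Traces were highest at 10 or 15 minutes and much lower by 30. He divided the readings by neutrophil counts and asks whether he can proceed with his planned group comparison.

A half-hour recording causes trouble when the response is still building as the run ends. That is the risk with horse whole blood, which at about 0.9 µM PMA and 37.5 °C appears to peak around 50–60 minutes and needs at least 90 minutes of recording. Cutting such a curve short understates its size and blurs the difference between sluggish and feeble responses.

These samples are from pigs, however, and they behaved as pig blood usually does. The maximum arrived early and several lower readings followed it. His window contains the peak, and there is no reason to repeat the work with a longer one.

He should go ahead and fit the neutrophil-corrected readings with a mixed model containing bedding, time and their interaction, a random intercept for each pig, and autoregressive errors. If the animals shared pens, the model should reflect that grouping too. Peak height and area over the 30 minutes can accompany the main result, although they will largely tell the same story.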